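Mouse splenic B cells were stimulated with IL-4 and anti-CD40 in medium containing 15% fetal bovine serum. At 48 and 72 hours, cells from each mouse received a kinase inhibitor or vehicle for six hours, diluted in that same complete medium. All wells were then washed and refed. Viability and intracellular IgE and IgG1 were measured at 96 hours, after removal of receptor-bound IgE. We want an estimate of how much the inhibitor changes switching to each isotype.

Begin with what produces an IgE-positive percentage. Let B be a mouse's baseline, H the factor contributed by handling, and D the factor contributed by the drug. Vehicle wells give B × H, and treated wells give B × H × D.

Could H alter the response being studied? It could if the pulses lacked serum. Serum supplies glucocorticoids that support IgE switching, so two six-hour gaps lower IgE while barely affecting IgG1. A drug acting on that support would then have less to inhibit, and steroid replacement would be needed.

Here, the inhibitor was diluted in complete medium. The glucocorticoid supply continued throughout both pulses, and H represents ordinary, matched washing and solvent exposure. No supplement is needed, and division gives the usual estimator:

D = percentage positive with inhibitor / percentage positive with vehicle.

Calculate D for each mouse and isotype. Average the log ratios, form a t-based confidence interval across mice, and exponentiate. Report viability alongside these estimates, since selective cell death can also change a positive fraction.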